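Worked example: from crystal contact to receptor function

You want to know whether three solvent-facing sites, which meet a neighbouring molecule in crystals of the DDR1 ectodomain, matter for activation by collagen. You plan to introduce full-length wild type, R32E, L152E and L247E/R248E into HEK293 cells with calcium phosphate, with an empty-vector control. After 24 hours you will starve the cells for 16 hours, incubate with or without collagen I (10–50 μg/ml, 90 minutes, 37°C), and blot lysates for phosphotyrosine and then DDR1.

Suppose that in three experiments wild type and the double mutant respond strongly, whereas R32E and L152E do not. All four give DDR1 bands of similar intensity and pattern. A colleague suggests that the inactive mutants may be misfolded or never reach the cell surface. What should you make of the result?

Let's follow a newly made DDR1 molecule. It enters the endoplasmic reticulum, receives high-mannose sugars and tries to fold. If it fails, it is retained or degraded. If it succeeds, its sugars mature in the Golgi, slowing its migration on a gel, and it travels to the surface. We allow about 40 hours for this, and delivery continues during starvation. Collagen then has 90 minutes to act, which suits DDR1's slow, sustained phosphorylation.

Could our two mutants be stuck inside? To explain a lost response, most of their molecules would have to be retained. We would then expect less protein, or loss of the upper, mature band of the usual DDR1 doublet. Instead, both intensity and pattern match wild type. Provided that mature band is resolved, this is good evidence of normal export, and solvent-facing substitutions are unlikely to wreck the fold anyway.

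Could a mutant reach the surface but fail to grip collagen? A subtle local change would escape our blot, so this remains possible. However, it would still mean that the residue matters for activation, leaving only the mechanism open.

We should therefore conclude that Arg32 and Leu152 are needed for collagen-induced activation, while Leu247 and Arg248 are dispensable under these conditions. Gross misfolding or failed trafficking is unlikely, and surface staining of intact cells should confirm that. Before claiming that the crystal contact itself forms during signalling, we would need collagen-binding measurements and direct evidence of receptor association through that patch.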